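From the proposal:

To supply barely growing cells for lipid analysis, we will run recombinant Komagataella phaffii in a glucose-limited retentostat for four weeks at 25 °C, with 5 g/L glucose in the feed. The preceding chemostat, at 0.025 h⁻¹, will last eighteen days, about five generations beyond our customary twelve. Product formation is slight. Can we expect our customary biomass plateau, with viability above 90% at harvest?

Reviewer's comment:

Many readers will worry about mutants, but five additional generations are too few for a takeover to be plausible. My concern is that the forecast borrows figures from cultures with a different past. Cells acquire physiological states while they are fed or kept waiting, and those states can persist into the next stage. Mouse melanoma cells that have been allowed to crowd, for instance, form poorer tumours even when nearly all are alive, probably because they have shifted toward a more mature state.

Your waiting period is the chemostat, and I would expect it to leave you with less material, more of it dead. Because the filter retains dead cells, their lipids would enter your analysis too.

In this yeast, at this dilution rate, extending the chemostat from twelve to eighteen days can nearly double the later maintenance requirement while reducing viability and biomass yield. This is known for just one strain and is unexplained. With little production or death, the plateau varies inversely with maintenance, so provisionally expect about half your usual biomass. Please cap the chemostat at about seven volume changes, or twelve days, confirm steady state before switching, and use that duration for every harvest.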